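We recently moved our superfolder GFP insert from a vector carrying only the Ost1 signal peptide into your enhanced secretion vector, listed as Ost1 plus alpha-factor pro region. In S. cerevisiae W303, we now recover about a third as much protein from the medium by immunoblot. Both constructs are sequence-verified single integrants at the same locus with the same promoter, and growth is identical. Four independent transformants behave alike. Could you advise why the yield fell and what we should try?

The likeliest cause is the added pro region. It mainly helps superfolder GFP enter the ER, which Ost1 already ensures, and in S. cerevisiae it leaves more GFP diverted to the vacuole by the sorting receptor Vps10. I would return to your original vector for production, since your controls make clone variation and expression context unlikely explanations.

Leader rankings vary between labs and proteins, so check where yours is lost. Blot cells and medium from both strains at equal culture equivalents, and examine live cells for fluorescence.

- Vacuolar fluorescence, confirmed with FM4-64, and GFP-sized material in the cells suggest diversion. A vps10 deletion should raise secretion from both constructs and narrow the gap. Removing only Vps10 domain 1 does this while largely preserving hydrolase sorting.
- A larger cellular precursor with perinuclear fluorescence suggests ER retention or aggregation. Try 20 to 25 °C or a weaker promoter.
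- A larger band or smear in the medium suggests incomplete Kex2 cleavage, which would make you underestimate the yield if you counted only the mature band. The pro region is glycosylated, so Endo H should sharpen the smear. A short Glu-Ala spacer after the cleavage site or extra Kex2 often helps, although the spacer can leave residues on the N terminus.

Comparing fluorescence in the two media, buffered to about pH 7.5 with an untransformed blank, is a quick independent check of the threefold difference. Unless you need this vector for another reason, I would give it one round of troubleshooting at most.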